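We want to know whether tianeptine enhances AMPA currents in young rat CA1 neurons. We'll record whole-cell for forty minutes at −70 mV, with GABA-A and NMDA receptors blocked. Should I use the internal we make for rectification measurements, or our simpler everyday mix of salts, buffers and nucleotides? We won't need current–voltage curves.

Over forty minutes, either solution will largely become the cell's interior. Any diffusible restraint missing from the recipe fades away, and a drug can't remove what has already gone.

Your everyday mix lacks polyamines, which hold back calcium-permeable AMPA receptors. In mouse CA1, losing them can inflate EPSCs even at −70 mV and mask enhancement by tianeptine or δ agonists, which apparently relieve that block. I'd suspect a similar false negative in rats, although findings differ among labs.

Take the rectification internal, after confirming that it contains 100 µM spermine. Follow EPSCs from break-in for fifteen minutes, then give 50 µM tianeptine for 10–20 minutes. Alternate with cells on the everyday mix. If washout matters in rats, those should grow early and respond poorly, while the spermine cells should hold steady until the drug arrives.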